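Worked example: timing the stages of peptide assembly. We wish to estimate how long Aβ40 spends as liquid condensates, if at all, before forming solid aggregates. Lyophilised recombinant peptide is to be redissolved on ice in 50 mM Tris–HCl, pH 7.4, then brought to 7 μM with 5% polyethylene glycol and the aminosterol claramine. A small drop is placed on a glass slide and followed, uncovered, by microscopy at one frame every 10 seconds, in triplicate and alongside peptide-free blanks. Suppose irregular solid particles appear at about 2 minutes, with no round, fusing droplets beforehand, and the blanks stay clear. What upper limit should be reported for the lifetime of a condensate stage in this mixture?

The tempting calculation is that a stage never caught on camera must last less than one frame, or 10 seconds. That only works if the particles formed in the solution you were watching, by the pathway you want to time, and if any condensates would have been visible.

My main concern is the open drop. Aβ40 is amphiphilic and accumulates at air–water interfaces, where it nucleates readily. A small drop also has a large glass contact area, and evaporation concentrates material at its edge and drives flow. To spoil the estimate, these surfaces need only produce solids before bulk condensates develop. That is quite likely here: at 7 μM, quiescent monomeric Aβ40 ordinarily takes hours or longer to aggregate. PEG and claramine may speed it up, but visible solids within two minutes strongly suggest a shortcut. Your blanks cannot reveal this, because the artefact needs peptide, and your triplicates all share the same surfaces.

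The starting material could provide another shortcut. Lyophilised peptide redissolved directly in neutral buffer often retains aggregates, which could seed growth or clump together in PEG. Even a small fraction could matter, although I would suspect the surfaces first if the peptide was carefully monomerised before drying.

I would not report an upper limit from this experiment, either 10 seconds or 2 minutes. Report that solids appeared at about 2 minutes in an uncovered drop on glass, with no resolvable droplets beforehand. The liquid stage may have been bypassed, and could last much longer without those surfaces. To time it, isolate fresh monomer by size-exclusion chromatography and repeat in surfactant-stabilised water-in-oil droplets or a completely filled, sealed, passivated chamber. Use a small labelled fraction, record from the moment of mixing, and measure how long any bodies retain fusion and recovery after photobleaching.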